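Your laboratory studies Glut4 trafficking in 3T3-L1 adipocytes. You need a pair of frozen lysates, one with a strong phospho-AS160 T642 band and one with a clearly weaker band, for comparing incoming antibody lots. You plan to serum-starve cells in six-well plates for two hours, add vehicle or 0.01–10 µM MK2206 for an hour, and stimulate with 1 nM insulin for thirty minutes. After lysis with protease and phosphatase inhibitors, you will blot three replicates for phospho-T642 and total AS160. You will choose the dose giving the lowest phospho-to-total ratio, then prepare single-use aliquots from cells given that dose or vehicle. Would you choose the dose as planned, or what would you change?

What matters is whether the range produces enough contrast. Insulin at 1 nM is submaximal for Akt, but a small fraction of active Akt supports substantial AS160 phosphorylation, so thirty minutes should give a strong T642 band in differentiated adipocytes. That same reserve means T642 will fall at higher MK2206 doses than Akt phosphorylation does. The titration allows for this, since 10 µM is roughly a thousand times the biochemical IC50 for Akt1 and Akt2, and the modest insulin dose leaves less reserve to overcome.

Neither drug supply nor timing looks limiting. Two millilitres at 10 µM contain 20 nmol of inhibitor, against picomoles of Akt at most. Lipid droplets may absorb some, but they occupy only microlitres. An hour allows entry before stimulation, and starvation gives existing phosphorylation time to decay. Any residual signal from other kinases is acceptable, because the weak band need not vanish.

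Picking the lowest of several noisy ratios will slightly exaggerate the suppression, and the winner among doses on the plateau may be arbitrary. That would matter for a potency claim, but any of those doses gives a suitable lysate. Off-target effects at the top dose are similarly irrelevant, as no mechanism is being inferred. Substantial loss of AS160 within ninety minutes is unlikely, and the total blot would reveal it.

The fastest threat to the difference is dephosphorylation after lysis, which the inhibitors address. Single-use aliquots avoid repeated thawing, so successive antibody lots will see essentially the same material.

Choose the dose as planned, taking the lowest phospho-to-total ratio, and freeze single-use aliquots from that condition and vehicle. I am confident this will give a strong band and a clearly weaker one.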